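A fish biologist would naturally assume that a wipe gives back whatever it soaks up. Yet salmon mucus collected on medical wipes loses the immune protein C5, while gauze loses antibody, probably because the fibres bind them. Each material needs testing against mucus processed without it.

More generally, a finely divided solid can take molecules out of solution, leaving the liquid poorer and itself richer.

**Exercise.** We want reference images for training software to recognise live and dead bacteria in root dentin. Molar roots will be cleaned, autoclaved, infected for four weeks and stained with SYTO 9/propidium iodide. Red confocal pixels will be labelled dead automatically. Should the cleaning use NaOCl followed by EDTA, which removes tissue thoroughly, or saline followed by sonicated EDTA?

**Solution.** The dentin stands in for the wipe, and the dyes for the mucus proteins. One difference reverses the error: the biologist assays the liquid and finds too little, whereas we photograph the solid and may find too much. Any red matrix would be labelled as dead bacteria, and the software would learn the mistake.

The analogy cannot tell us which cleaning causes trouble. That comes from observation, so far limited: NaOCl, made more erosive by EDTA, can cause dentin with no bacteria in it to stain red. Probably the damaged matrix holds dye. The colour declines with depth and resembles a zone of killing.

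Choose saline, then sonically activated 17% EDTA for just long enough to open the tubules, then ultrapure water. Check that uninfected roots receive almost no dead labels. If NaOCl-treated specimens are added later, expect that red/total may overstate killing, and repeat the check with uninfected roots given that whole treatment.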